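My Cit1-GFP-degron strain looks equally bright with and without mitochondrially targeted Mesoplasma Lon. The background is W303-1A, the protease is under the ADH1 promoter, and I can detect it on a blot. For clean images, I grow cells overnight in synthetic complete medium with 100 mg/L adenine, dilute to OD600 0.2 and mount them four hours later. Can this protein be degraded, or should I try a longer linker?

W303-1A carries ade2-1, and your medium contains twice the 50 mg/L adenine that is enough to block degradation. These cells can express the protease continuously yet show no target loss until adenine becomes scarce and growth slackens. Your harvest is also early. Even at 19 mg/L, a culture started at OD600 0.2 needs around five and a half hours before loss begins.

Keep the linker for now and repeat the test as follows.

1. Remake your medium with 19 mg/L adenine.
2. Start fresh colonies of the test strain and of controls lacking either protease or degron, each in 5 mL in a 50 mL tube. Keep another test culture in high adenine.
3. Shake for 16–18 hours at 30°C and 180 rpm, and skip the dilution.
4. Check for reddening, then image everything in one session with identical settings.

You will have to tolerate the pigment, which lights up vacuoles in the mCherry channel. A working system should leave the large majority of cells much dimmer in GFP. Revisit the construct only if red cultures still match the protease-free control.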